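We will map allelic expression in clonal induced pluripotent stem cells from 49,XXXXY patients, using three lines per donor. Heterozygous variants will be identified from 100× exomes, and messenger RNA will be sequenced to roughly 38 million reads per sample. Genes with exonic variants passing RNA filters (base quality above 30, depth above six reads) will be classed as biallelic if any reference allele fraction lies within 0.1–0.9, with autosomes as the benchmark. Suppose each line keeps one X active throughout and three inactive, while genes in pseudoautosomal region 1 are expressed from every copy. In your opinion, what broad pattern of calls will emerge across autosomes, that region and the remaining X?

The four X chromosomes in 49,XXXXY usually comprise two copies of each maternal homologue, so informative variants outside the pseudoautosomal regions are generally present at 2:2. Homozygous stretches yield no calls. With the same X active throughout a clone, a fully silenced gene supplies only one allele. If each inactive copy produces a fraction e of the active output, the other allele contributes 2e/(1 + 3e) of the RNA, crossing 0.1 at about 6% escape.

Pseudoautosomal region 1 has five copies, including the Y. Equal expression gives allele fractions from 0.2 to 0.8, all within the window, although reduced output from inactive chromosomes could push occasional single-copy variants outside it.

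Sequencing could then miss a real second allele. At seven reads, a balanced site appears monoallelic about 2% of the time, and a 20% allele is missed about 21% of the time. However, 38 million reads should give most well-expressed genes tens of reads or more per site, and one qualifying variant suffices. Autosomes face the same sampling, so dropout cannot plausibly create a chromosome-wide contrast. Conversely, one erroneous read at a shallow site can produce a biallelic call, but the quality filter should keep these sporadic.

Informative autosomal genes should therefore be overwhelmingly biallelic, apart from exceptions such as imprinted genes. Pseudoautosomal region 1 should also be largely biallelic, often with unequal ratios. The remaining X should be predominantly monoallelic, with a biallelic minority of escape genes concentrated on the short arm.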